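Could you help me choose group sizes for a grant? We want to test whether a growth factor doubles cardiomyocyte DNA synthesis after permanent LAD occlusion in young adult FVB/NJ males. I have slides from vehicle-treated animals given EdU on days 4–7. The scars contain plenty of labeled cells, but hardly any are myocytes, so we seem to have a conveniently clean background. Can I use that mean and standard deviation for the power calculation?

Counts like yours arise because injected EdU is available only briefly and records whichever cells are copying DNA then. In week one, those are mainly interstitial cells. Myocytes in your model peak at about days 12–15, so your baseline is probably at least tenfold below their maximum. A power calculation built on it would rest on a few chance events, and a factor that merely advanced the response could appear to enlarge it.

**First, locate the peak in both arms.** Its timing rests on limited evidence, and treatment may move it. Pilot staggered four-day courses over three weeks, including days 12–15. Use 200 µg EdU intraperitoneally per day, and always collect two days after the final dose.

**Second, measure a usable baseline.** Starting at the tie, sample five sections separated by 500 µm. Mark myocyte nuclei with an intronic Tnnt2 RNAscope probe, preferably 20 pairs, before EdU detection, since cytoplasmic markers invite false positives. Express double-positive nuclei as a percentage of probe-positive nuclei, zone by zone. Vehicle peaks should be near 0.5% at the border and 2% among survivors within the infarct. Sham and remote myocytes should be almost unlabeled, while interstitial labeling verifies dosing.

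**Third, limit counting noise.** Relative error is about 1/√k for k positives. Reaching 20% takes around 5,500 border or 1,300 infarct nuclei per animal.

**Fourth, size the groups.** For 80% power at a two-sided 5% level, start from n ≈ 16s²/Δ² mice per arm. Here s is the between-animal standard deviation from the new pilot, and Δ is about 0.5 percentage points for a border zone doubling. Add animals for surgical losses and uncertainty in s.

If the arms peak at different times, budget for both windows. Word the aim as DNA synthesis, because EdU cannot establish that myocytes divided.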